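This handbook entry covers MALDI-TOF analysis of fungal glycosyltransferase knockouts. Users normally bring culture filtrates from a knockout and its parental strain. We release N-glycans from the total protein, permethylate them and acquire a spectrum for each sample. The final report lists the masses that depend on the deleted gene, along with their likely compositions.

1. Request cultures in both Sabouraud broth and minimal medium before booking the instrument. Clean spectra are useless if the product was never made. Och1-dependent glycans of wild-type *Aspergillus fumigatus*, for example, are detectable in the former medium but not the latter. Pilot several media for other genes or species, since their requirements may differ.
2. Prepare every strain's broth from one batch, and process a sterile portion too. This identifies masses contributed by the ingredients.
3. Add a complemented knockout driven by a constitutive promoter such as *gpdA*. It reveals activity independently of natural induction, although it may exaggerate amounts.
4. Acquire well above the mass of Man9GlcNAc2, because extended glycans could fall outside a narrow window.
5. Report parental masses that are missing from knockout and blank and return on complementation. Confirm them with mannosidases, since mass does not establish linkage.
6. When only the constitutive strain has extra masses, change the medium, because the enzyme evidently works. When no strain differs, check expression and possible redundant enzymes before reporting a negative.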